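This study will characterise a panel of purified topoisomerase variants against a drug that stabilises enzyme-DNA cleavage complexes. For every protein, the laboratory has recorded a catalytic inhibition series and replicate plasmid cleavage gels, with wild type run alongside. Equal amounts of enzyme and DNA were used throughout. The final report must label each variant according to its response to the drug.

The primary endpoint will be net maximal cleavage relative to wild type. Half-maximal concentrations cannot establish sensitivity, because a variant that traps almost no breaks can retain its catalytic IC50 and even show a lower cleavage midpoint (CC50).

After confirming drug-free activity and saturation, we will express the induced product, nicked or linear, as a percentage of input DNA. Curves will not be rescaled. We will fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is concentration, h is the Hill slope and the baseline is each protein's own. We will report A(variant)/A(wild type) with replicate uncertainty and flag CC50 values from nearly flat curves as unreliable.

The label "sensitive" will require preserved plateau and potency. A markedly reduced A, roughly fivefold or more, or a markedly raised CC50 will support biochemical resistance. Smaller plateau losses will be labelled partial. This boundary is unvalidated and rests on few enzymes, so we will check labels in otherwise identical cells, allowing for masking by a second sensitive target.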